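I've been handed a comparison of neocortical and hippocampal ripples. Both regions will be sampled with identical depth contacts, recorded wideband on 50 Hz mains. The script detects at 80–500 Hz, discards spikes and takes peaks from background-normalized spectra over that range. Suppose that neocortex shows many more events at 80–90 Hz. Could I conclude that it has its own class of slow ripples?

Contact size would be the first objection, but the contacts are identical.

What bothers me is a cluster right against the limit of what I allow myself to measure. Short events have wide spectral skirts. If I see only the skirt of something centred beyond the limit, its highest visible point falls near that limit.

Neocortical bursts at 65 Hz could therefore produce my whole cluster. Spike rejection would keep them, and normalization wouldn't recover a peak outside the search. I'd overestimate their frequency and announce gamma as a new kind of ripple.

So I couldn't conclude that, because detection within a band doesn't place the peak there. I'll compute Stockwell spectra from one-second unfiltered segments, read them at each envelope maximum, and search 60–500 Hz. I'll plot each patient's peaks, and if they crowd against 60 Hz, lower the floor as far as line noise permits. Events below 80 Hz will get their own gamma count before I compare ripples between regions.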